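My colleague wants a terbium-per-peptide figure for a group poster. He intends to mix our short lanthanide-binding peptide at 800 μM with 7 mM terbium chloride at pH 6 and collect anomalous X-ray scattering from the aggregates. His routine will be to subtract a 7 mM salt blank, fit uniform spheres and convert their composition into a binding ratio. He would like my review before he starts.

These curves arise because terbium's scattering changes with energy near its absorption edge, revealing wherever it is concentrated, bound or otherwise. A blank removes only the bulk contribution, and uniform spheres assign all remaining metal to peptide. His figure would be about ten times too large, most likely because free salt accumulates inside the aggregates.

I recommend changing the model to spheres made of water, a peptide–terbium complex and a separate terbium chloride phase. The poster should show only the complex's ions per peptide, described as an estimate from that model.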